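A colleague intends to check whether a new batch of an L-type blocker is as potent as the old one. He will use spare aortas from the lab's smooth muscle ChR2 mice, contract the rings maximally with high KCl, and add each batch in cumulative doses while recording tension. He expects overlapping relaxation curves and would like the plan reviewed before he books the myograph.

The plan is sound. The mouse line calls for a moment's thought, because ChR2 aorta driven by bright blue light contracts almost fully even after L-type channels are blocked. In that setting, aiming for maximum force can make a good batch appear dead. His rings will be contracted by potassium, though, and L-type block removes nearly all of that response. He has no reason to give up signal or add a light calibration.

He can run the comparison in the ordinary way.

1. Prepare both batches at the same stock concentration in the same solvent, and code the tubes so that the operator cannot tell them apart.
2. Cut four rings from each aorta, one for each batch, one for vehicle and one for 1 µM nifedipine. Rotate the assignments between animals so that position along the vessel does not favor either batch.
3. Equilibrate the rings at standard resting tension in warm, oxygenated physiological saline. Confirm that two KCl challenges, separated by washing, give similar force.
4. Apply high KCl again and wait for a steady plateau. Add the blocker in half-log steps, letting tension settle each time. Give the vehicle ring matching solvent additions on the same schedule.
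5. Check that nifedipine brings its ring nearly back to baseline, which shows that the preparation can report L-type block.
6. Express active tension at each dose as a fraction of the starting plateau, and divide by the corresponding vehicle fraction to correct for drift.
7. Fit an IC50 for each batch in each mouse. Report the paired potency ratio and its confidence interval against an acceptance range chosen beforehand.

He should book the myograph and test both batches against maximal KCl contraction, as proposed.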